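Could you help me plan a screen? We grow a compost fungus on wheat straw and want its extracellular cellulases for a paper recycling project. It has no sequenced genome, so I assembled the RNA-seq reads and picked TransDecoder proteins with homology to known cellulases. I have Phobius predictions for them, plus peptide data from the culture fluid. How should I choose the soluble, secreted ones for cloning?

The standard route is to keep only candidates with a signal peptide on the first run, which misses enzymes whose predicted start lies too far upstream. The false leader that TransDecoder gives them can lead Phobius to report their signal peptide as a transmembrane helix. I suggest this order instead.

First, collect the cellulases that lack a signal peptide but carry a helix near the N-terminus, whatever their completeness label.

Next, reset each start to the methionine lying closest to the helix on its upstream side, noting what you removed. If none is available, the candidate remains unresolved.

Then put the edited sequences through Phobius. Add those that now have a signal peptide to your first-round hits, and finish by excluding anything with a remaining helix.

This correction rests on limited practical experience and can misclassify anchored enzymes, so tag the additions and check them before cloning. Search your peptide data against the untrimmed sequences, because a match within a removed segment argues against that trim. Related cellulases should also begin near your chosen methionine.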